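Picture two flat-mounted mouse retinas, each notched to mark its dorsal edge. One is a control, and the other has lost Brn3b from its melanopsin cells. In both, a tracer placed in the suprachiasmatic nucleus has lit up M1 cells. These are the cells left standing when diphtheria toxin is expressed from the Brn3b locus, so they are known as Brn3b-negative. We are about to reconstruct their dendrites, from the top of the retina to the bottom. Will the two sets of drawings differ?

Most of you will say no. But think about how those cells earned their name. Killing takes a certain dose, and a quiet locus may fall short of it while making enough Brn3b to build dendrites.

So measure the message. Use fluorescent in situ hybridization on traced control cells, subtract background from each cell's mean, and verify the probe on knockout tissue. Then line up the subtypes. From M4 to M2 to M1, Brn3b falls and arbors get smaller. Remove what little M1 has, and you should expect smaller, simpler arbors still. Being last in line doesn't stop a cell from moving.

Now use that notch. Compare ventral with ventral and dorsal with dorsal, expecting more change ventrally, where expression tends to be higher. Confirm identity by markers and stratification, which should largely hold, and count the cells. In the living animal, expect entrainment to persist but become less precise.

The evidence here covers one factor, and the sublethal dose is an inference, so let your own pilot tell you how big the shift is.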